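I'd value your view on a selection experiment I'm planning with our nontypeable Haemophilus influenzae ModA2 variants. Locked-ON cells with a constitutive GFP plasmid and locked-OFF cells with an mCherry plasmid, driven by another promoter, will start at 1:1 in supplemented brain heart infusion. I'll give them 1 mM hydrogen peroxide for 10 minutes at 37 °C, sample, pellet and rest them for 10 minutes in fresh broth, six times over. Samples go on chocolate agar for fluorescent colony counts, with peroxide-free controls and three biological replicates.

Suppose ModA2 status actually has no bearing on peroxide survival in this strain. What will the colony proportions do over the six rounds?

With ModA2 irrelevant, a steady shift would need the labels themselves to affect survival or growth. Chromophore maturation releases some peroxide, but only about a molecule or two per protein, gradually, which is trivial beside a 1 mM challenge. Neither protein is a meaningful peroxide defence. The promoters may impose different burdens, but two to three hours of interrupted growth allows few doublings, and your peroxide-free controls would reveal that drift. I see little reason for either label to change killing appreciably.

Total counts may fall, but both variants should fall together. Expect roughly 50:50 green and red colonies through all six rounds, with more scatter if survivors become scarce.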